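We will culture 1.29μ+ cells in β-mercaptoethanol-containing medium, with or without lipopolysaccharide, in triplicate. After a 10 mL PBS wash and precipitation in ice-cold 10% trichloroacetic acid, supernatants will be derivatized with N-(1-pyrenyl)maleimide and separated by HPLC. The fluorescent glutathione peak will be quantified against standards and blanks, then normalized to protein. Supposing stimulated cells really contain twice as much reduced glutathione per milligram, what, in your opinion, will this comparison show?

Let's follow the β-mercaptoethanol, since it is a thiol and will react with the maleimide. To mislead us, it must either run with the glutathione adduct or use up the reagent. The medium typically contains about 50 micromolar. If roughly 50 microliters remains on the pellet, a 10 mL wash dilutes it about two hundredfold, leaving around ten picomoles in a similar residual volume. A few million cells contain roughly nanomoles of glutathione, so carryover is on the order of a percent. Its small, uncharged adduct should also separate from the charged glutathione adduct on the column, and that amount will not deplete excess reagent.

We should also consider the acid. Cold trichloroacetic acid protects glutathione from oxidation, but maleimide labeling needs the extract buffered back toward neutrality. That is a normal part of derivatization, and standards prepared in the same acid will confirm that it works.

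We should therefore see about twice as much reduced glutathione per milligram of protein in the stimulated cells. Their larger size is already accounted for by the normalization, and mercaptoethanol carryover should not appreciably change the ratio.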